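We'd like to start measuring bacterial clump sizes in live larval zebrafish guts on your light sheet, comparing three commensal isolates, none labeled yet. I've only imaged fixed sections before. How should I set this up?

Start by labeling the isolates, since that can take weeks. I'd put the same bright fluorescent protein into each chromosome using Tn7, then check that growth and clumping match the parents.

- Inoculate germ-free larvae with one isolate each at 5 days postfertilization, using about a million CFU per ml, and image 24 hours later.
- Anesthetize in about 160 mg/L buffered tricaine and mount in 0.5 to 1 percent low-melt agarose. Practice on uncolonized fish, which also reveal gut autofluorescence.
- Cover the whole gut in 1 micron steps, repeating stacks disturbed by peristalsis.
- Estimate cells per clump by dividing its intensity by that of single cells, using about 15 fish per isolate across three clutches.

If Tn7 fails, try a broad-host-range plasmid and check its retention without antibiotic.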